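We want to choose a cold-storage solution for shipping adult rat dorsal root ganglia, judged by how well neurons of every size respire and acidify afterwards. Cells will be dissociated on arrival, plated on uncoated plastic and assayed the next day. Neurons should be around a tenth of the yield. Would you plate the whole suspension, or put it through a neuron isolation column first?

Your choice turns on whether many small cells drown out a few large ones. They often don't, because metabolism tends to grow with the amount of cytoplasm, and most of that can lie in a minority of cells. Going by your percentage, you would probably overestimate the glial interference. The column might then remove little unwanted signal while losing large neurons, whose condition you want to judge.

I'd start with the whole suspension. In ordinary overnight cultures of these ganglia, non-neuronal cells can account for very little oxygen use and, less obviously, very little acidification. Size is the probable reason, but the evidence is modest, and storage could change the balance.

For each solution, set aside sister wells and wash them repeatedly soon after plating. Pilot the timing so that neurons lift off while the other cells stay stuck. Assay them beside the unwashed wells next day, then count with NeuN and DAPI. Scale both washed rates to the unwashed wells' non-neuronal count, remembering that leftover neurons inflate the estimate. If the resulting share couldn't explain a difference between solutions that you would act on, leave out the column.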